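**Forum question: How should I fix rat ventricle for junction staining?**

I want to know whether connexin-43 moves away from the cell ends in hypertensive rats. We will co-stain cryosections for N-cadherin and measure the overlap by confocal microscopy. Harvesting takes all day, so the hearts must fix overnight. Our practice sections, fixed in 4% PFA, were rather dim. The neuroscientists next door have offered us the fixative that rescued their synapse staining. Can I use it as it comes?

**Best answer**

Most people copy the brain recipe, but if it is glyoxal with acetic acid, the acid can cancel the benefit in heart. Even 0.8% can cost most of your N-cadherin contrast, and 9% glyoxal with 8% acid also shrinks fibers.

Start with plain 3% glyoxal, made from 7.5 mL of 40% stock and 92.5 mL PBS. Leave out both acid and ethanol, and record the pH. Perfuse with PBS and then fixative, and immerse overnight at 4°C. Wash, give one night each in 15% and 30% sucrose, freeze and section. Before blocking, permeabilize for an hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20.

This advice rests on limited mouse evidence, so check it on spare rat tissue. Test acid and ethanol as separate additions, and include both 15-minute and overnight PFA, since the overnight control alone flatters glyoxal. Draw intensity profiles across the discs and divide peaks by valleys. In healthy ventricle, connexin-43 should sit beside N-cadherin without covering it completely.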